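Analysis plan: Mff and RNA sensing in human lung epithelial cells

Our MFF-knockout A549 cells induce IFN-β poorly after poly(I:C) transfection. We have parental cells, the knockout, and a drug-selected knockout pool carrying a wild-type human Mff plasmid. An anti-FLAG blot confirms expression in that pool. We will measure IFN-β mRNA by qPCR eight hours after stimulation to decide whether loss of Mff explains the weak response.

Before interpreting IFN-β, we will compare the ratio of phosphorylated to total Mff in the pool and parental cells, at the AMPK site corresponding to mouse serine 146. Stable wild-type Mff can become excessively phosphorylated there, supporting fission but not interferon induction, so neither expression nor mitochondrial shape validates the pool. If phosphorylation is elevated, failed rescue will count as inconclusive. We will then test transient wild-type Mff or a stable, non-phosphorylatable alanine mutant against matched empty vector. The limited evidence comes from mouse fibroblasts, so these checks will establish whether it applies here.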